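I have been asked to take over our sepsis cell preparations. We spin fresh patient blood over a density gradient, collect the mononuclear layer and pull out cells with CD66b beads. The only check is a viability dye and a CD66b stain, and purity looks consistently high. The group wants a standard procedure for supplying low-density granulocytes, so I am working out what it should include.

I need CD14 in that check. In sepsis, the beads can collect CD66b-low CD14⁺CD15⁻ monocytic cells along with CD66b-high granulocytic cells, and our purity figure counts both. For every patient, I will plot CD66b against CD14 before and after selection, using live singlets, a scatter gate that includes monocytes and fluorescence-minus-one controls. I cannot assume a typical proportion, because none is established. Each tube will be labeled as CD66b⁺ cells enriched from PBMCs, with both percentages. Anyone needing granulocytes alone should get sorted CD66b-high CD14⁻ cells.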